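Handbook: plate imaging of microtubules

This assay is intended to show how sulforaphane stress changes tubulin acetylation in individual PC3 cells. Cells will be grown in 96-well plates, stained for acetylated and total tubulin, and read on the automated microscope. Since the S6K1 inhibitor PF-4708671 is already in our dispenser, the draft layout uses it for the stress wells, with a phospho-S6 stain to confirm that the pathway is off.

1. Try sulforaphane itself in the stress wells first. PF-4708671 lowers tubulin acetylation and raises S6K1 Thr389 phosphorylation in unstressed PC3 cells, whereas sulforaphane does the reverse in mouse embryonic fibroblasts. Both suppress phospho-S6, so that stain cannot tell them apart.
2. Before any substitution, treat parallel cultures with drug and sulforaphane, each with a matched control, because you need both responses in the same cells. Start the drug at 10 µM for 3 hours and adjust.
3. Blot for phospho-S6, acetylated tubulin and total tubulin. Judge inhibition by phospho-S6, since Thr389 phosphorylation can climb while the drug is working.
4. Reject the substitution if both treatments suppress phospho-S6 but acetylation diverges, because the images would misrepresent stress.

Why does the drug lower acetylation? It may deplete a dephosphorylated form of S6K1 that supports acetylation without catalysis, so do not assume that it spares non-catalytic functions. Lost catalysis or an off-target effect could also be responsible. The layout is the same under each explanation: dispense sulforaphane for stress, and score inhibitor wells as their own condition.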